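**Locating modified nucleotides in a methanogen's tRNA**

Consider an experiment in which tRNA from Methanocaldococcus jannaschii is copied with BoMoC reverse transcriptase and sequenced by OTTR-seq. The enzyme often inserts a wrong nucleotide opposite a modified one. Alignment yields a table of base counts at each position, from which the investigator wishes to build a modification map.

Begin by sorting positions according to reference base, because this determines how large a signal must be.

| Reference base | Rate needed for high confidence |
|---|---|
| G or C | Above 10% |
| A or U | Above 5% |

G and C have higher background and dominate these tRNAs, so a shared 5% threshold would fill the map with doubtful calls.

Using mature reads only, calculate each rate as mismatches k over depth n. Let t be the 75th percentile of rates in that base's group. Obtain p = BetaCDF(t; k + 1, n − k + 1), and adjust by Benjamini–Hochberg. A high-confidence site needs both adjusted p < 0.05 and the tabulated rate. The test is insufficient alone, since deep sequencing makes the noisy end of each group significant. Sites passing only the test are reported as moderate-confidence.

The thresholds come from experience, and their error rate has not been independently measured. Verify that most background falls beneath them and that expected signals such as m¹G37 remain. Uncalled positions may still hold pseudouridine or ribose methylations, which are largely invisible.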